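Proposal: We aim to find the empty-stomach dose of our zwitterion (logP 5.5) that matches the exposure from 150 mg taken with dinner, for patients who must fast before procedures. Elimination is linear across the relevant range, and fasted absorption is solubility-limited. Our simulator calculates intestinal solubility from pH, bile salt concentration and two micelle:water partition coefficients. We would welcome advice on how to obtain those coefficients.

Review: Changing a dose usually raises the question of saturable clearance, which linear elimination answers here. What catches my attention is that the simulator describes a complex mixture by the amount of just one component. The influence of everything else gets folded into the fitted constants, so they are trustworthy only for mixtures resembling the one used to obtain them.

Bile salt is that one component, and the obvious calibration media, standard FaSSIF and FeSSIF, leave out the gut's fatty acids. If they dissolve too much drug in the fasted state, the model will overestimate fasting exposure and narrow the apparent gap between the two regimens. You would then select too small a fasting dose.

Although extra lipid might be expected to help, oleic acid can lower the fasted solubility of a lipophilic zwitterion about twofold. With cholesterol, it can also depress fed solubility around pH 5 while increasing it nearer neutrality. Neither the mechanism nor the generality of this behaviour is established, so measure it directly.

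Make fasted medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, and fed medium with five times those amounts. Make a second pair that also contains oleic acid and cholesterol, at 0.53 and 0.027 mg/mL fasted and 6.5 and 0.72 mg/mL fed. Fit neutral and ionized coefficients to each pair without pooling, beginning with fasted pH 6.5 and fed pH 5. Calculate the dose both ways, and treat the supplemented estimate as your working value, subject to confirmation against fasted clinical exposure.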